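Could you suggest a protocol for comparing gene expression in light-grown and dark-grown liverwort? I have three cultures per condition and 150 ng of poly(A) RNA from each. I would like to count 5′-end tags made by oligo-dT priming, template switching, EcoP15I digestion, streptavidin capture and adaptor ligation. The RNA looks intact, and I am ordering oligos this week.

Order both oligos with 5′ biotin-TEG. Follow it with an EcoP15I site and 20 dT bases on the primer, and with a unique handle and an EcoP15I site on the switching oligo.

Labeling only the switching oligo looks more selective, but it can let primer-containing byproducts into the library. Modifying the primer curbs them. The extra 3′ fragments you capture have no switching handle, so the final PCR should leave them behind.

1. Reverse-transcribe each sample with about 1.2 µM of each oligo, then hydrolyze the RNA.
2. Make double-stranded cDNA in about three cycles, again using two biotin-TEG primers.
3. Digest, bind to beads and ligate an adaptor with a degenerate two-base 5′ overhang.
4. Amplify between adaptor and handle for about twelve cycles.
5. Excise the band matching both adaptors plus roughly 25 bases, and read from the ligated adaptor.

The size of the benefit is unknown, so measure the share of raw pilot reads matching the primer on either strand. Report expression as 1,000,000 × gene tags ÷ all mapped tags, without length correction, and confirm fold changes by qRT-PCR.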